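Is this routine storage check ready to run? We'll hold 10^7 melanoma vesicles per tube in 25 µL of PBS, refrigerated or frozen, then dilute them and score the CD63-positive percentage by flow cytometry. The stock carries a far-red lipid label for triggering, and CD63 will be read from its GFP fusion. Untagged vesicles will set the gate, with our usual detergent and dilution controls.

So many vesicles in so little liquid brings staining problems to mind, because a probe can label incompletely there despite seeming plentiful. With antibody detection, CD63 can score about fourfold lower in 25 µL than in 100 µL, while CD81 and CD9 are spared. The cause is unknown and doubled antibody may not help, so each antibody needs its own volume and input test.

However, that loss arises during antibody staining, and you have no such step. Your vesicles leave the cell with GFP already attached to CD63. Run the plan in 25 µL as written, and report the percentage positive for CD63-GFP.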